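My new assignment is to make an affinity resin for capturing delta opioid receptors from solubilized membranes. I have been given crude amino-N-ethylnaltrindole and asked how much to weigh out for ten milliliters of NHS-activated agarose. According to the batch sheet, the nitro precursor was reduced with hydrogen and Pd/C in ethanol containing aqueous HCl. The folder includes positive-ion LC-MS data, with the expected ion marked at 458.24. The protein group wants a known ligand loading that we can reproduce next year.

I must check the crude for chlorinated amine before any of it touches the beads. Adding 33.96 to the target gives about 492.20, so I will look for that ion together with 494.20 at a third of its intensity, normally in a peak separate from the product.

The reason is the hydrochloric acid on the batch sheet. Pd/C reduction in that medium can put chlorine on a phenolic morphinan, most likely on its phenol ring. I would ordinarily expect only incomplete reduction or over-reduction, and I will still check +16 and +2. Chlorination has been described for just one relative, without an amount, so there is no correction factor to borrow.

Simply weighing the crude and measuring total amine uptake would count the chlorinated compound as the intended ligand. It can couple too, and once it is attached, washing will not remove it.

If the pair appears, I will purify first and calculate the charge from clean amine. Next year's procedure will specify the free base and acetic acid instead of HCl.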